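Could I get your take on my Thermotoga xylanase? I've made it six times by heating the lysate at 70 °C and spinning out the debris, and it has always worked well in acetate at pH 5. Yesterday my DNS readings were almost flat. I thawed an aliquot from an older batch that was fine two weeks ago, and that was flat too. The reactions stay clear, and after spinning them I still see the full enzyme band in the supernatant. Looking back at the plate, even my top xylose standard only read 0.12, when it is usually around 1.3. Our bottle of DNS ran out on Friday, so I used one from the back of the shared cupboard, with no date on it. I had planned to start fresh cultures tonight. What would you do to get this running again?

I would make fresh DNS and hold off on the cultures. Your xylose standard contains no enzyme, yet it lost about 90% of its signal, so the detection has failed, and the undated bottle is the obvious suspect. Two batches going flat together, with the protein still soluble, fits that too.

Use your usual recipe or, per 100 mL, 1 g of dinitrosalicylic acid, 1.6 g of NaOH and 30 g of potassium sodium tartrate. Dissolve it with gentle warming, then date it and store it in a dark bottle. If you have no solid, borrow some working reagent, or use a PAHBAH or BCA reducing sugar assay with more dilute samples.

Before using any more enzyme, test a blank and your top standard with the old and new DNS side by side, heating for 5 to 10 minutes at 95 to 100 °C and reading at 540 nm. If the new reagent gives about 1.3, rerun both enzyme batches with a full standard curve and a substrate blank, and send the old bottle to chemical waste.

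If both reagents read low, make fresh xylose, confirm that the samples really get that hot, and check the reader's wavelength. Fresh cultures only become worthwhile if the standards recover and both batches remain flat on fresh xylan.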